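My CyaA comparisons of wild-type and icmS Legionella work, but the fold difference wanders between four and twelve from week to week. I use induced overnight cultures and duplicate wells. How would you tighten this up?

I would first replace the overnight cultures with late exponential ones. The icmS mutant degrades the coupling protein DotL on entering stationary phase, lowering export even of adaptor-independent effectors, so small differences in harvest time could shift your ratio.

1. Start serial dilutions from fresh two-day patches. Induce identically with IPTG in early exponential phase for about 2.5 hours, and harvest at the same OD while density is still rising. Dot/Icm already works then.
2. Fix host cell passage range, density and differentiation time. Spin bacteria on at an MOI near 30, infect for exactly one hour and plate the inocula.
3. Use triplicate wells and assay two lysate dilutions, keeping readings mid-curve.
4. Blot each inoculum for the fusion, and include dotA and a CyaA-RalF reference in both strains. If RalF export drops in the mutant despite equal expression, harvest earlier.
5. Calculate ratios within each day, then report their geometric mean and confidence interval from at least four experiments.

Before starting, plot your old values by strain. If icmS sits near background, that small denominator may explain most of the wandering.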